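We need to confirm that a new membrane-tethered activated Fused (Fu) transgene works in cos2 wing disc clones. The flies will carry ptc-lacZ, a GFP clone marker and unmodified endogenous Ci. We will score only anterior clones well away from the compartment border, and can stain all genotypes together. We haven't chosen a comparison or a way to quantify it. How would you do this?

Signal from the normal Hedgehog stripe is the obvious worry, but your clones lie well clear of it.

You are, though, judging an activator in cells stripped of a regulator, and that can change the response of a target that is itself defective. Without Cos2, Fu fails to stimulate Ci variants missing a cluster of Fu sites, and often inhibits them for unknown reasons. With such a variant, a good transgene could look dead.

Your Ci has every site, and intact Ci responds strongly to Fu without Cos2. Use the ordinary comparison of cos2 clones with and without the transgene. Divide clone ptc-lacZ intensity by border intensity in wild-type discs stained alongside. A working transgene should take it from about half the border level to roughly the full level.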